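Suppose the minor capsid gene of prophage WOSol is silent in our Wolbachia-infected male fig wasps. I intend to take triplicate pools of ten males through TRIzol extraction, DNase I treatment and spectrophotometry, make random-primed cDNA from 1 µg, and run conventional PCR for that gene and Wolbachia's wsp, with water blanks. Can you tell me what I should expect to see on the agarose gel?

I'll follow what ends up in the cDNA. Random primers copy bacterial RNA without needing a poly(A) tail, so Wolbachia messages will be represented among the much more abundant wasp RNA. The wsp gene is normally well expressed, and a microgram of RNA from infected males should supply enough template. A silent capsid gene supplies essentially none.

The capsid gene is still present in the Wolbachia chromosome, though, and it has no introns, so surviving DNA would give exactly the same band as cDNA. Neither water blanks nor spectrophotometry would reveal it. How much is likely to survive? As a rough illustration, TRIzol might carry over ten thousand Wolbachia genomes per microgram of RNA. A working DNase digestion that cuts amplifiable copies a hundredfold to a thousandfold, followed by use of a twentieth of the cDNA, leaves from less than one to a few copies per reaction. A single round of about 30 cycles usually needs more than that to give a clear band. Carryover would become a real concern with poor digestion, a very heavy infection, many more cycles or nested PCR, but nothing here points to those.

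I therefore expect a wsp band of the predicted size in all three male pools, no band of the capsid product's size, and empty water lanes, apart from possible primer dimers near the bottom. I would run infected-wasp DNA alongside to show that the capsid primers work, and a no-RT aliquot of each pool to confirm that the wsp signal comes from RNA. If a faint capsid band did appear both with and without reverse transcriptase, it would indicate residual DNA and call for another digestion.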